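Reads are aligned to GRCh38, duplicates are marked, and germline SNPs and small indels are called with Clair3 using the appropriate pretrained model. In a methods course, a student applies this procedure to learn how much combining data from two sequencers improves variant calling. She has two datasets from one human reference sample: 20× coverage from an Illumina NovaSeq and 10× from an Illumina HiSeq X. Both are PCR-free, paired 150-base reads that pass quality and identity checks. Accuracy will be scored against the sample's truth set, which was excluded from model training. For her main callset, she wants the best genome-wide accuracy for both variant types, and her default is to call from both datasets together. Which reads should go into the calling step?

Pooling would raise coverage from 20× to about 30×. At a heterozygous site, that means roughly 15 reads per allele instead of 10, which should help most where coverage dips or indel evidence is thin. The question is whether mixing instruments costs more than this gains.

A pretrained caller depends on its input resembling its training data, so combining technologies with very different errors could mislead it. Here, both datasets are Illumina paired 150-base reads, with errors dominated by substitutions, and the same Clair3 Illumina model applies to each. A depth of 30× is also ordinary for that model.

The instruments do differ in detection chemistry and quality-score binning, and NovaSeq can produce poly-G tails. However, those tails would be present in a NovaSeq-only callset too, and pooling tends to dilute errors specific to either machine. Both report qualities on the Phred scale and both datasets pass quality checks, so there is little reason to expect these differences to outweigh 50% more reads.

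Indels deserve separate thought, since adding an amplified library could introduce slippage errors in repeats and harm indel calls even as SNP calls improved. Both libraries are PCR-free, which removes that concern. The identity checks address accidental mixing of individuals, and excluding the truth set from training protects the evaluation. Any improvement will include the effect of extra depth, so it would not show a benefit of instrument diversity itself, but that does not affect which input is best.

I expect the pooled data to give the highest genome-wide accuracy for both SNPs and small indels. She should call from both datasets together, as planned.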